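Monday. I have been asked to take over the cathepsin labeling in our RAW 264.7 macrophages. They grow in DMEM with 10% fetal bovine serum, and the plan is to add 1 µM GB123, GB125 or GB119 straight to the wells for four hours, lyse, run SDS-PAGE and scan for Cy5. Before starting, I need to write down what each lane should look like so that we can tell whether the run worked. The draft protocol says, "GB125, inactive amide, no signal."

Non-quenched Cy5 cathepsin probes can label serum albumin without using their warhead, and that signal survives SDS-PAGE. My cells are in serum, so "no signal" would make me reject a good run. I will instead predict a strong band near 66 kDa with both GB123 and GB125, and a weak one with quenched GB119. I will count as cathepsin only bands that are missing with GB125 and suppressed by JPM-OEt pretreatment, so I must add inhibitor wells. Published evidence is limited, so I will confirm this pattern by scanning the whole gel.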